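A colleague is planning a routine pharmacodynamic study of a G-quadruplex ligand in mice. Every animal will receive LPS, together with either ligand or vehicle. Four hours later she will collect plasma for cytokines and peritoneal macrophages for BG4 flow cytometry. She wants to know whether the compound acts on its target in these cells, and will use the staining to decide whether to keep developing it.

Every mouse that gets the ligand also gets LPS at the same moment. In a cultured, immortalized mouse macrophage line, that timing abolishes the BG4 rise caused by pyridostatin, yet cytokine secretion is still suppressed. LPS given beforehand also prevents the rise. Whether this extends to her ligand or to living mice is an open question, but her design could not distinguish it from an inactive compound. I recommend these changes.

1. Add ligand-only and vehicle-only animals. This matters most, because it tests stabilization without the stimulus. The study then has four groups, all sampled at the functional dose and time.

2. Establish tolerability with LPS present, within the approved welfare limits. LPS lowers the tolerated pyridostatin dose in that cell line, so safety of her ligand alone should not be assumed to cover the combination. Culture concentrations will not supply a mouse dose.

3. Check the stain on unstimulated cultured macrophages given 25 µM pyridostatin or vehicle for 4 h. This helps separate a technical failure from a dosing failure.

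4. Randomize animals across three independent experiments, treating the mouse as the unit of analysis. Gate macrophages consistently, since LPS changes which cells are recovered by lavage.

5. Analyze ligand alone against vehicle first. If there is no rise, investigate the compound, exposure and staining before interpreting the LPS groups.

6. Then compare the combination with LPS alone. A rise here can be reported directly. If the rise appears only without LPS, she should report both comparisons and claim stabilization in macrophages from unstimulated mice. That outcome would not justify attributing lower plasma cytokines to quadruplexes.

She should proceed with four groups and judge the compound's activity on its target from the animals that receive no LPS.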